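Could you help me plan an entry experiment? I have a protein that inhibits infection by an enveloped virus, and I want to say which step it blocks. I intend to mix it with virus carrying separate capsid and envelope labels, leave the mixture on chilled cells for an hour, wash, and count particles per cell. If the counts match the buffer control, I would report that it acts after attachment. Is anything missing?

Add a count at 37°C, because ice can miss an effect. The decoy PDGFR-alpha-Fc halves the cytomegalovirus particles fibroblasts retain when warm, yet seems, on thin and unmatched evidence, to spare cold binding. Your protein needs its own comparison. Using one stock and dose, compare 20 and 90 minutes on ice with 20 minutes at 37°C, each fixed immediately or after 100 further warm minutes. Score envelope-free capsids separately as penetrated. If treatment lowers the immediate warm count, report impaired attachment. If all immediate counts hold, place the block later.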